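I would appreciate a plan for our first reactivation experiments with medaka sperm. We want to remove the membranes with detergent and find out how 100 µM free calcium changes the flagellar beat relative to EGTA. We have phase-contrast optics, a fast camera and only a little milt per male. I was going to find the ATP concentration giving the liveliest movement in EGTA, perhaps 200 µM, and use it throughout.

Choose ATP from its performance in calcium as well as EGTA. In demembranated zebrafish sperm, concentrations above 50 µM increase frequency in EGTA but decrease the proportion that reactivate. At 100 µM free calcium the decrease is sharper, and 150–200 µM ATP can prevent all beating, although 50 µM supports it. Whether medaka share this response is unsettled, so plan for it and use the zebrafish recipe as a starting point. One preparation is enough for the first comparison.

1. Make up 30 mM HEPES-NaOH at pH 7.2 with 50 mM potassium acetate, 5 mM magnesium sulfate and 1 mM DTT.
2. Collect sperm into 5 µl PBS. Demembranate 1 µl in 20 µl of the buffer supplemented with 0.5% NP-40 and 0.1 mM EGTA. Store it on ice and use it within an hour of collection.
3. Set out four reactivation solutions in the same buffer, all with 0.5% NP-40 and 50 µM ADP. Pair each of 50 and 200 µM ATP with each of 0.1 mM EGTA and 0.1 mM calcium chloride. In zebrafish, the ADP makes frequency more uniform in EGTA.
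4. Combine 1 µl of sperm suspension with 10 µl of each solution.
5. Record under phase contrast at 100 frames per second, or faster if needed to resolve the medaka beat.
6. Count beating and still cells, then measure frequency in those that beat. Let the counts guide your choice, since lively movement in a few cells says little about the rest.

If medaka behave like zebrafish, expect a quicker beat in EGTA at 200 µM but fewer active cells, with the largest deficit in calcium. Keep 200 µM only if it reactivates about as many cells as 50 µM, or more, in both solutions. Otherwise, run your calcium comparison at 50 µM ATP with 50 µM ADP.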